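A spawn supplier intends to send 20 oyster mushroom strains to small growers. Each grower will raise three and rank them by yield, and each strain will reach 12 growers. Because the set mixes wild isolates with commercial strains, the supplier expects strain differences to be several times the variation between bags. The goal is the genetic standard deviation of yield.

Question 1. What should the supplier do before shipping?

Answer: Arrange to have the harvests weighed, or recruit many more growers. For rankings, the guide is about 30 replicates per entry when the genetic SD is under twice the residual SD. Wider spreads call for more, and can require over 100.

Question 2. What is wrong with simply estimating strain means from the planned ranks and taking their precision-weighted spread?

Answer: At ratios of around two and upward, sparse replication tends to make that estimate too small, however convincing the order. A suspected cause is that the best and worst entries get vast variances and so contribute almost nothing.

Question 3. Do those replication figures carry over to mushrooms?

Answer: They come from simulated crop trials with one environment and a normally distributed trait, so test this design. Generate at least 30 datasets at each of several true SDs, reaching well beyond the expected value. Fit ranks and raw yields, tallying failures. Keep the design if both recover the SD and rarely fail. Reconsider design and analysis if both miss. If only ranks perform badly, enlist more growers or ship scales with the spawn.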